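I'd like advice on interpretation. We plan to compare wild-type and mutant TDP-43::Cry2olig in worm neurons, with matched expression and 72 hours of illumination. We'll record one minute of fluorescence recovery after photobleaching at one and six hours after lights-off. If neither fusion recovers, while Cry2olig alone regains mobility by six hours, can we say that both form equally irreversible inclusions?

Notice that your last observation falls just when your fastest sample has responded. Everything slower gets the same score, whether it needs another few hours or never changes. Horse neutrophils suffer from this sort of scheduling: their oxidative burst in stimulated blood is unexplainedly late, so a window chosen for other mammals makes it seem feeble.

Cry2olig alone is setting your window. You could call both fusions irreversible when neither is, and overlook a real difference in their lifetimes. The result would show only that both are immobile at the times tested.

TDP-43::Cry2olig inclusions that show no recovery at six hours can still dissolve at about twelve, with the signal eventually mainly nuclear again. Experience differs between labs, and a mutant may last longer, so measure both. Count neurite inclusions in fresh cohorts at 0, 1, 6, 12, 16 and 24 hours, continuing if they persist. Subtract age-matched dark counts, divide by the corrected lights-off count, and compare the curves. Run assays needing inclusions while both fractions remain near one.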